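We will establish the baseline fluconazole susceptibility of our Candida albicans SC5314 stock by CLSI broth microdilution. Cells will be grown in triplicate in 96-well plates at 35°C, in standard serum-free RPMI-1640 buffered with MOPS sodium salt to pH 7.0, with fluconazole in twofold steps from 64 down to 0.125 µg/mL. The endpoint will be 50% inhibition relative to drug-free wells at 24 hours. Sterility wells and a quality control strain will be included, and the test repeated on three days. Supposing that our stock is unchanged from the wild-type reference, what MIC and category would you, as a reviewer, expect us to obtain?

I would expect a fluconazole MIC of about 0.25 µg/mL, with individual runs falling roughly between 0.125 and 0.5 µg/mL, and a category of susceptible.

SC5314 is a wild-type strain without acquired azole resistance. The CLSI breakpoints for C. albicans are 2 µg/mL or less for susceptible, 4 µg/mL for susceptible dose-dependent, and 8 µg/mL or more for resistant. Your medium, temperature and 24-hour reading at 50% inhibition match the conditions to which those breakpoints apply. The three days should agree to within about one twofold dilution.

Trace metals are not controlled in RPMI, and severe iron restriction can increase azole sensitivity, so I considered whether they could move the result. Here there is no chelator or serum to withhold metals, and each drug well is compared with a growth control in the same medium. Leaving the susceptible category would take roughly a sixteenfold rise in MIC, far beyond what ordinary variation between medium lots should produce. The quality control strain would also be likely to reveal a seriously abnormal batch, so no extra metal control is needed.

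Some faint residual growth above the MIC is normal for this fungistatic drug and does not indicate resistance. If the lowest concentration already inhibits growth by half, record the MIC as ≤0.125 µg/mL. Provided the sterility wells are clear and the control strain is in range, report the modal MIC and its range as your baseline.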